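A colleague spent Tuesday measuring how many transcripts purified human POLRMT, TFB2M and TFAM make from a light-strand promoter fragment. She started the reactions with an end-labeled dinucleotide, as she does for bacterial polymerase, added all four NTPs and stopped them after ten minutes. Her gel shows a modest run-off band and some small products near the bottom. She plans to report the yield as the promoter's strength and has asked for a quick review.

Such gels can arise because this transcript starts with three identical bases, where a dinucleotide slips or adds the +4 nucleotide prematurely, making a dead end. Her yield therefore probably understates the promoter, by an unknown amount. She should repeat the experiment with the +1 to +3 RNA trinucleotide, labeled on its 5′ phosphate, which extends efficiently despite being a homopolymer. The seemingly better anchored +2 to +4 trimer primes poorly. Before reporting, she should confirm no ladder with the repeated nucleotide alone, one-base extension with the +4 nucleotide alone, and full-length RNA with all four.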